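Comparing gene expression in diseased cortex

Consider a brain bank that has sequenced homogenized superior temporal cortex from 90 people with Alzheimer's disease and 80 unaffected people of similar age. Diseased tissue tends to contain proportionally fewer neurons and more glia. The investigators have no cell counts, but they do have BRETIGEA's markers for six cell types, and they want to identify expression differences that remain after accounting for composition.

Although six types are available, five normally belong in the model: neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Marker-based estimation assumes that a population's markers vary together as its abundance changes. BRETIGEA's oligodendrocyte progenitor (OPC) markers scarcely do so in bulk cortex. A score is still returned, but it shifts with the genes selected.

Two diagnostics establish which types to keep. The first is the median Pearson correlation over all pairs of a type's top 100 markers. OPCs usually fall near 0.1 and the others between about 0.4 and 0.8, although no formal cutoff exists. The second is resampling. Draw 50 markers at random from the top 500, or 25 from 250 for OPCs, estimate composition, and correlate the estimates over 100 repetitions. Discard types that perform poorly on both.

Enter the retained estimates with diagnosis, batch, RNA integrity, age and sex, using previously uncorrected expression and omitting one type if the estimates sum to one.

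Support for excluding OPCs is limited to aged temporal and prefrontal cortex. For other regions, ages or panels, let the diagnostics decide afresh.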